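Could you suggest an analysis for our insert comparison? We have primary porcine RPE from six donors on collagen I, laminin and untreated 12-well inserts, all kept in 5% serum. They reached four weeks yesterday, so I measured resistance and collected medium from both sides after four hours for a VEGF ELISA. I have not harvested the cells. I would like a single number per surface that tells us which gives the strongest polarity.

The number I would use is the basolateral:apical ratio of BEST1 staining. Your ELISA offers a quicker ratio, but at four hours coated inserts can appear unpolarized or backward despite correctly placed membrane proteins. Untreated inserts might then win undeservedly.

1. Fix the membranes now in 4% paraformaldehyde for 30 minutes, and keep a portion for ZO-1 and actin.
2. Pass the rest through 10% and 20% sucrose for 30 minutes each and 30% overnight at 4 °C.
3. Embed, cut 10 µm frozen cross-sections, stain BEST1 and nuclei, and image near 63×.
4. Calculate (basolateral summed intensity/signal area) ÷ (apical summed intensity/signal area). Correct polarity puts this above one.
5. Compare means across your six donors. Where differences fall within donor scatter, let resistance, morphology and culture success break the tie.

Confirm that the leader has continuous junctions, circumferential actin and few mesenchymal cells. Laminin is a sensible candidate, but its superiority is not established. Report volume-corrected VEGF alongside the index, without letting it overrule the staining.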